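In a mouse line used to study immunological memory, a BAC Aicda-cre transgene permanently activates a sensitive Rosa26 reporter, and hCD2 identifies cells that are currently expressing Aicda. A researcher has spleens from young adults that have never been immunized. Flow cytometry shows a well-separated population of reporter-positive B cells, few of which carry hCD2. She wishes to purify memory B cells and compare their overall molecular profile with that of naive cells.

Question 1. The natural first attempt is to collect all mature, non-germinal-center, reporter⁺hCD2⁻ cells. Why is this inadequate?

Answer. The reporter records Cre activity at any time in a cell's history. Some developing B cells express enough Aicda to recombine it, though too little for hCD2 detection. Their naive descendants can make up most labeled mature cells in young mice. Gating out CD93⁺ cells removes only those that have yet to mature.

Question 2. What should she measure before sorting?

Answer. She should run a pilot, recording for each animal the labeled proportion of transitional T2 cells, b, and of mature non-germinal-center cells, f. The quotient b/f estimates development's contribution, so long as labeling holds steady and labeled cells survive like unlabeled ones. Were b three quarters of f, about three quarters of the mature label would need no other explanation. Mice lacking Cre cannot supply this information. Results from different groups conflict, so she must check each combination of driver, reporter and age herself.

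Question 3. How should she isolate and verify the cells?

Answer. She first builds a parent gate. It runs from live singlets to dump⁻CD19⁺B220⁺CD138⁻ cells, with CD3 dumped to remove labeled T cells, and on through CD93⁻CD43⁻, CD38⁺GL7⁻ and reporter⁺hCD2⁻ cells.

The decisive step is to add evidence that does not depend on the label. She sorts IgM⁻IgD⁻ cells as switched memory, confirming IgG or IgA where possible. Any unswitched sample is collected separately, as IgM⁺ cells outside the marginal zone gate that express CD73, CD80 or PD-L2, and she discloses the loss of marker-negative memory. If cells are scarce, she leaves the gates alone and pools mice, or immunizes and uses an antigen probe at least four weeks later.

Finally, she sequences the JH4 intron alongside unlabeled naive and germinal center controls. She compares the proportion of mutated sequences, since a small minority can inflate the mean, and reads the outcome as enrichment rather than purity.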